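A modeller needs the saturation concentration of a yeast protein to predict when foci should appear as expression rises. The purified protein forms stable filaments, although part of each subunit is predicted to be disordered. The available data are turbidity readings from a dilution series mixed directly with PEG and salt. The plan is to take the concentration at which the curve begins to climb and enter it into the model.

Start with the signal. Filaments, aggregates and droplets all scatter light, so an upturn marks a condensation threshold only if microscopy shows droplets.

Next, suppose that condensation requires flexible regions which assembly ties up. Then available protein equals total protein minus assembled protein. With stable filaments, that difference is small, and the upturn may reflect only filament clumping.

It follows that the filaments must be dissociated before crowding. Urea can do this, but it also weakens condensation. Therefore choose the lowest concentration, U, at which light scattering shows dissociation while circular dichroism shows a surviving core.

Because dilution allows reassembly, the final mixture must retain U. A protein premix with urea concentration P and volume fraction f contributes fP, so the PEG and salt solution needs (U − fP)/(1 − f). For U = 3 M, P = 4 M and f = 0.6, that is 1.5 M.

Finally, a threshold in urea is probably too high. Confirm droplets with an assembly-defective mutant without urea, and model its threshold as that of free subunits under these conditions. This reasoning fails if the core unfolds first or assembly drives condensation.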